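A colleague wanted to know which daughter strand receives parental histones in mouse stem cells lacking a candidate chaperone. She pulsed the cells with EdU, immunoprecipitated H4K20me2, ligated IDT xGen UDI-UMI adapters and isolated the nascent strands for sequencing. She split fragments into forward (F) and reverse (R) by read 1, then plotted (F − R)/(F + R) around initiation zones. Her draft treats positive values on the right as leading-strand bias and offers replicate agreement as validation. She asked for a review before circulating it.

The draft probably has leading and lagging exchanged. Her formula assumes that read 1 matches the nascent strand, as ordinary Y-adapter geometry suggests. SCAR-seq libraries made with xGen UDI-UMI adapters are reported to read out its complement, which puts nascent forward fragments in R.

She should check that no earlier script swaps strands and, if none does, replot **(R − F)/(R + F)**. The amplitude will stay the same. Only then do negative values left of initiation zones and positive values to their right indicate leading-strand bias.

Replicate agreement offers no protection, since every replicate would be mirrored alike. She needs a sample of known bias, prepared with her adapters and analysed with her scripts. H4K20me2 from MCM2-2A cells is a good choice because it strongly favours the leading strand. If it comes out lagging, her sign is inverted.

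I would hold the draft until that check is done. The reported inversion comes from a methods note citing the manufacturer, without a direct comparison of adapters, so the control should have the last word.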